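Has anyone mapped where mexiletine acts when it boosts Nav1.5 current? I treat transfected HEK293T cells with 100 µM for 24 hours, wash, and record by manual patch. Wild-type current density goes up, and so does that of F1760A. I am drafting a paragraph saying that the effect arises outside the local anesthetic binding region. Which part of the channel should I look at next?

Stay in that region and make Y1767A before you write the paragraph. Your result is what one expects even if the region is required. F1760 is the key residue for acute block, whereas the day-long boost tolerates F1760A and disappears with Y1767A.

Docking offers a possible reason. In closed or inactivated channels, Y1767 can point toward the domain I–IV fenestration and hydrogen-bond to neutral mexiletine, which seems too small to reach F1760 at once. That modeling was aimed at Y1767, so it does not count as independent confirmation.

Here is how I would proceed.

1. Run wild type, Y1767A and your existing mutant together. Keep your current cells, since the test only works where wild type responds.
2. Share each transfection between mexiletine and vehicle, treat for 24 hours, and wash thoroughly. If serum is present, the free drug level is the total multiplied by the unbound fraction.
3. Reduce bath sodium to roughly 15 mM for a good clamp. Hold around −140 mV and make sure that every mutant is fully available there.
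4. Express treated peak current density relative to each construct's own vehicle control. Only Y1767A should sit near one. Choose cell numbers from your existing variance, and test the construct-by-treatment interaction with cells nested in transfections. A nonsignificant change in the mutant is not enough.
5. Look at trafficking in a separate experiment, using membrane staining and sensitivity to brefeldin A.

If Y1767A loses the boost, write that this supports a requirement for binding in the region. The evidence is still narrow, and none of this measures binding directly. F1760A may retain some binding, and Y1767A may fold or gate differently, so inspect its untreated currents and try further concentrations.

Any other drug needs its own test. Pick residues by comparing side chains across well-resolved structures, keeping fenestrations and neutral drug forms in mind.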